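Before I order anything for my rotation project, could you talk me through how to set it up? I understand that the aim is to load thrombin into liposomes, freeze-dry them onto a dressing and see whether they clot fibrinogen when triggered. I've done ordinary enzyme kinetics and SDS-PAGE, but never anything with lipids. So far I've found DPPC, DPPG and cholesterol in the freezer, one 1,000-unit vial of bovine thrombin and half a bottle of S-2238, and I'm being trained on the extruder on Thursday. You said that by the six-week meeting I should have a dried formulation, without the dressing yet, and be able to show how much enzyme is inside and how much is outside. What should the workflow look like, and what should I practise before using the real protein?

I'd get the whole process working with empty liposomes, then BSA, and only then thrombin.

1. In week one, practise making films and extruding. Start with DPPC, DPPG and cholesterol at about 80:10:10 by moles, dry thoroughly under vacuum, and hydrate at 10 mg/mL in HEPES-buffered saline. Extrude at 50 °C through 200 nm pores, 11 or 21 times, and check size by light scattering.

2. In week two, load BSA and practise separating free protein on Sepharose CL-4B. Thrombin loses activity at extrusion temperatures, so rehearse adding protein to cooled, preformed liposomes, freeze-drying and rehydrating in a small volume, which traps some inside. Try a few trehalose levels, since more sugar preserves vesicles but reduces loading this way.

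3. In week three, dissolve the thrombin, freeze single-use aliquots at −80 °C and make an S-2238 standard curve. Use low-binding tubes and 0.1% BSA in the assay buffer, because dilute thrombin sticks to plastic. Check that it tolerates Triton and freeze-drying.

4. In week four, load small batches with about 50 units each, remove free enzyme and dry the final product with trehalose. Save a sample at every step to track losses.

5. In week five, reconstitute and measure inside versus outside, leaving week six for a repeat. Run the column again and assay both peaks with Triton. Then add excess hirudin or antithrombin plus heparin to intact and lysed liposomes. Activity that survives only in the intact sample counts as inside. Don't rely solely on rates with and without Triton, because S-2238 may enter freeze-dried vesicles that still hold their thrombin. This varies between preparations, so check whether lysis raises your uninhibited rate. If it does, the surviving activity underestimates what's inside, so count the activity inhibited in intact liposomes as outside and subtract it from the lysed total.

Order the resin, membranes, trehalose, inhibitor and fibrinogen, plus BSA and Triton if we're out. Test the old S-2238 before replacing it. One vial of thrombin should cover these pilots.

If most of the enzyme ends up on the surface, reduce the DPPG first. For the meeting, bring the cakes, particle sizes, total activity recovered and the percentages inside and outside. A fibrinogen clot after lysis would be a useful bonus.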